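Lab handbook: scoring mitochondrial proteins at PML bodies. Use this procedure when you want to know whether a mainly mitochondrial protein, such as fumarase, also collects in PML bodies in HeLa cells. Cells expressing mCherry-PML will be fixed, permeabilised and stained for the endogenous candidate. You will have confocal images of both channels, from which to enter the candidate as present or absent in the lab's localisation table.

1. Test the antibody before entering a negative. One p32 antibody stains an overexpressed fusion elsewhere but misses its nuclear puncta, for unknown reasons. How widely this applies is not established.
2. Make a GFP fusion of the candidate that retains the epitopes. Remove the mitochondrial targeting signal if needed, because the fusion must reach the nucleus.
3. Co-express mCherry-PML, so that you test the relevant bodies.
4. Stain with your experimental antibody and protocol, using a far-red secondary to keep the signals separate. Anti-GFP and anti-PML cannot substitute, because they are different antibodies.
5. Confirm staining of the diffuse or cytoplasmic fusion, to show that the antibody recognises the construct.
6. Find GFP-enriched PML bodies, then look for antibody enrichment. This is the decisive comparison, because GFP reveals the fusion independently of staining. It does not demonstrate endogenous recruitment.
7. Complete the table. Enter "no detectable enrichment" for negative endogenous staining only if the antibody tracks the fusion. Enter "antibody unvalidated" if the fusion never joins the bodies, and "recruitment undetermined" if fluorescent bodies go unstained.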